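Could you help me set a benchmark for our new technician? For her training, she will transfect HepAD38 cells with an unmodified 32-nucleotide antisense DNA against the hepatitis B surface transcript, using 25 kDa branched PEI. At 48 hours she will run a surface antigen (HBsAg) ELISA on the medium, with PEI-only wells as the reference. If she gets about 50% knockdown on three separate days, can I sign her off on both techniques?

Change the exercise before you set a benchmark, because she could reach that figure with the wrong oligonucleotide in the tube. In HepAD38 cells, branched PEI complexed with unmodified, non-targeting DNA of 30–40 nucleotides roughly halves the HBsAg measured in the medium. PEI alone, free DNA and PEI with a plasmid all leave it unchanged, so your reference would teach her to credit the sequence with something the complex does.

1. Have her deliver the antisense strand with X-tremeGENE 9 or One-step DNA Transfecter. Both carry short single-stranded DNA into these cells without that drop.
2. Give her a non-targeting, unmodified 32-nucleotide single strand to use at the same dose and carrier ratio, and include carrier-only wells.
3. At 48 hours, have her calculate percentage knockdown as 100 × (1 − antisense HBsAg / non-targeting HBsAg).

Drop the 50% requirement, since a figure obtained against PEI alone doesn't tell you what this sequence can achieve. Assess her on the revised exercise, using your usual standards for ELISA curves and agreement between replicates.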